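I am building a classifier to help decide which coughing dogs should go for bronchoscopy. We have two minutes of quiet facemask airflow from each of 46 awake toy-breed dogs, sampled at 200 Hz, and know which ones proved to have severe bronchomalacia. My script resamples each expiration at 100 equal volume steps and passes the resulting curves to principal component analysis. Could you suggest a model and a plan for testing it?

First, rebuild your features against time. Severely affected dogs can exhale most of their air quickly, then trickle out the rest, without a scooped loop. Volume resampling squeezes that long tail into a few points.

Plot flow and remaining volume against time, ending expiration at the next sustained inspiration. Calculate the fraction of expiration left after flow falls below 25% of peak, and the area under remaining volume divided by (tidal volume × expiratory time). Put each dog's medians into penalized logistic regression. Test on new dogs, because accuracy among coughing patients is unknown.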